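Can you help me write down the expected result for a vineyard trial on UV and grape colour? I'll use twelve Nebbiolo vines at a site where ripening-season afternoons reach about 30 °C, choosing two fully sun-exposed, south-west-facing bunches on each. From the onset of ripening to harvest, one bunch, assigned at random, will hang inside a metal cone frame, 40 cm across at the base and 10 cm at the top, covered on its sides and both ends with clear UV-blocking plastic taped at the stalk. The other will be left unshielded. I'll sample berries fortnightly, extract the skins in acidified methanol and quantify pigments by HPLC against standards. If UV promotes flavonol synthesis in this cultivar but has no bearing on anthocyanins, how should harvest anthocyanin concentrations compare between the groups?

If the shield changed only UV, your hypothesis would predict fewer flavonols and unchanged anthocyanins. But a cone covered on its sides and both ends, and taped at the stalk, is also a small unventilated greenhouse. It admits most of the sun's energy while preventing moving air from cooling the bunch.

Your site makes that important. South-west-facing bunches, assuming the northern hemisphere, receive direct sun during the hottest hours, and dark berries in the open already run several degrees above air temperature. As a rough estimate, enclosure could add another 5 to 10 °C, taking berries to 40 °C or more on a 30 °C afternoon. Anthocyanin synthesis declines and degradation increases as berry temperatures move through the low to mid thirties, so even a few extra degrees, repeated throughout ripening, would matter. Nebbiolo, with modest colour and a high share of the less stable peonidin and cyanidin glucosides, has little margin. Pairing bunches within vines cannot correct this, because the heat always accompanies the shield.

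The plastic will also remove some visible light, but a loss of roughly 10% should matter little on fully exposed fruit. Trapped humidity is a further concern, since condensation could encourage rot and affect which berries remain to be sampled.

I would write down that harvest anthocyanins will probably be lower in the shielded bunches, even if UV has no bearing on them, mainly because of overheating. Flavonols should also be lower, so the trial could wrongly suggest that UV promotes both. To isolate UV, use open-ended, well-ventilated shields, add identical frames covered with UV-transmitting film of similar visible transmission, and log berry temperatures. Between those two shielded groups, at matched temperatures, your hypothesis predicts similar anthocyanins and lower flavonols under the UV-blocking film.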